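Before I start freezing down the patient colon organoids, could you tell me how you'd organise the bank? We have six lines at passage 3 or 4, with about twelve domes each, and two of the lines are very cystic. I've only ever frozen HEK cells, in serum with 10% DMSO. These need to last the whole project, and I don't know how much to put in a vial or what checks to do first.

I'd make a master bank of five or six vials per line now, keeping a few domes growing, then expand one vial into 10 to 15 working vials. Test for mycoplasma first, and save pellets for STR profiling.

Freeze two or three days after splitting, at about two dense domes per vial. Remove the Matrigel cold and break the organoids into fragments, especially the cystic ones, which freeze poorly intact but are otherwise fine. Use 0.5 to 1 ml of your serum with 10% DMSO, or CryoStor CS10 to avoid serum. Cool in a controlled-rate container at −80°C overnight, then store in liquid nitrogen, ideally in two tanks.

Before stopping any culture, thaw a test vial, seeding densely with 10 µM Y-27632, and confirm that it passages.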